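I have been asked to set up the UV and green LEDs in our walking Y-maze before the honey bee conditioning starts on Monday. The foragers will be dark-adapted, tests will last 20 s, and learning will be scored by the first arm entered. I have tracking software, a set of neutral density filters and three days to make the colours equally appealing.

The natural first move is to add filters until bees spend equal time in both arms. But time combines entering with staying, and bees seldom leave UV. I would end up dimming it until scarce entries offset long stays. I should then expect only about a third to enter UV first, and green-trained bees would look successful without learning anything.

So I will calibrate on first entry. After showing each light alone to compare how often bees leave, I will run the pair for 20 s at several ratios, fit the fraction entering UV first against log ratio, and take the point at 0.5. Fresh bees must then give a confidence interval inside a margin I am fixing now, 0.40 to 0.60.

Matching this way is untested and should leave excess time in UV, so I will also plot arm occupancy second by second. If the readouts disagree, more filtering will probably just swap biases. I will instead judge learning against the first choices and time courses of controls given identical light exposure.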